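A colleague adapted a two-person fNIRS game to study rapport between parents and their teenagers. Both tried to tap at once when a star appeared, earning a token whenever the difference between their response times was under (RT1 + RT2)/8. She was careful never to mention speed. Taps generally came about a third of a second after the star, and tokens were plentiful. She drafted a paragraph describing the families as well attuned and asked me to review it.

A third of a second is ordinary reaction speed, at which strangers could earn tokens without coordinating. Rerun with a smoothly narrowed margin. For RTs under 1.6 s, use A = (exp(RT) − 1)/2.5, in seconds, and otherwise use A = RT. Award tokens when the raw gap is below (A1 + A2)/8. Tell families that quick tapping makes the game harder, but conceal the formula and breakpoint. Evidence for this fix is limited and mixed, so pilot racing against coordinating, and tighten the fast margins if racing does equally well.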